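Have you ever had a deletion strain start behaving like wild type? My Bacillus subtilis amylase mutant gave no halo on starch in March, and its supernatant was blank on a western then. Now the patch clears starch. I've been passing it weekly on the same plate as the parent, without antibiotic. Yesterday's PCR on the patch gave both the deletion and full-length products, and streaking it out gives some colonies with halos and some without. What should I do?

Your patch has almost certainly picked up the parent from the shared plate. A deletion can't regenerate the missing sequence, and two PCR products plus two colony types point to a mixed culture.

If you have a frozen stock from March or earlier, streak from that. Otherwise, take a few well-isolated colonies without halos and restreak them twice, on the antibiotic if the deletion is marked. Patch onto a master plate before flooding the starch plate with iodine, which kills cells. Keep a clone that has no halo, gives only the deletion product, and is negative with primers inside the deleted region, using the parent as a positive control. The internal PCR matters because flanking primers favor the shorter product and can miss a little wild type.

Freeze that clone in 15 to 20% glycerol at −80°C, streak fresh from it instead of passaging, and give each strain its own plate, since Bacillus spreads readily and its spores survive an ethanol dip. Restart the parent from frozen too, and repeat anything important done since the mutant last tested clean.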